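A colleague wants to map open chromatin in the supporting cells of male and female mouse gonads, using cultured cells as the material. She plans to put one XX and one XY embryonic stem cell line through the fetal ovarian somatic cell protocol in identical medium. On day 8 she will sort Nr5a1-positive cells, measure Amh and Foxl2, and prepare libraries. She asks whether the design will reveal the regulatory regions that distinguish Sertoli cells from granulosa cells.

As written, it would compare two female-like populations. In this medium XY cells express high Foxl2, induce Amh incompletely and yield almost no Sertoli-like cells. Extra FGF9 would not notably change that.

Her XX arm can stay as it is. The XY arm should keep 14 μM CHIR99021 for the first two days after aggregation, which Nr5a1 induction requires. On day 4 it should receive the WNT inhibitor IWR1 at 20 μM, with 20 ng/mL BMP4 and 2 ng/mL FGF9. She also needs an XY vehicle arm. On day 8, treated cultures should contain more Nr5a1-high, Sox9-high cells than vehicle, with higher Amh and lower Foxl2 in the Nr5a1-positive fraction.

Because the cultures stay mixed, she should sort PDGFRα-negative cells high for Nr5a1 and Sox9 reporters. Even these are best called Sertoli-like, as a related Pax8-positive lineage shares both markers. Marker evidence in lines beyond one reporter line amounts to unquantified staining, so a pilot in hers is worthwhile. She should prepare libraries only once that pilot shows the shift.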